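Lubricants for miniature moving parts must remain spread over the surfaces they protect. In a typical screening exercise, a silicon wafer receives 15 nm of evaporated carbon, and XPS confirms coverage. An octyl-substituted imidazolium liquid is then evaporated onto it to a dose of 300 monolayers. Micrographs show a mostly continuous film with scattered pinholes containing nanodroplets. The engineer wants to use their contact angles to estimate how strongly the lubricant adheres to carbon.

A quick calculation could assign to carbon an adhesion value that belongs to the wafer. Ionic liquids can lift or displace evaporated carbon, whatever XPS showed beforehand, so the pinholes may extend through the coating.

Examine their floors by SEM at 20,000–100,000×, looking for retracted carbon and comparing with undosed coated and bare wafers. Use AFM to seek steps near 15 nm. Renewed silicon peaks in XPS would support damage, but overlying lubricant may suppress them.

Next, dose separate coated and bare pieces with 25, 50, 100, 150, and 200 monolayers, and repeat the inspection. Judge spreading at a common dose that preserves the carbon, avoiding its edges and allowing for roughness. Angles inside breached areas describe an altered surface and cannot give adhesion to carbon.

On indium tin oxide, 20 nm of carbon can fail by roughly 100–200 monolayers. That guidance is mainly qualitative and may not transfer to silicon, whose limit must come from this series.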